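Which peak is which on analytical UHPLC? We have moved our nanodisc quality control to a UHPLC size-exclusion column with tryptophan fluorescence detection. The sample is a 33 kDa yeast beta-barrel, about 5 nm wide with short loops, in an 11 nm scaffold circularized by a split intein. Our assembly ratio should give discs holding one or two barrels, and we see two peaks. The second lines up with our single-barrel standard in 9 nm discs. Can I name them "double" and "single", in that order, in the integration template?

Best answer: I would pencil in the opposite names. A closed scaffold limits the perimeter, so a second barrel gets in by replacing lipid. Your bilayer is about 11 − 2 = 9 nm across, and two barrels need 10 nm. Expect them to form a compact, lipid-poor oval, which can run behind the wide single-barrel disc on any sizing column. It can even line up with a single-barrel disc in a smaller belt, so your standard settles nothing.

Estimate the lipid count as N = 2(A − nP)/a. With an enclosed area A of 64 nm², a footprint P of 20 nm² including the pore, and a = 0.6 nm² per lipid, raising the copy number n from one to two takes you from roughly 145 lipids to 80. That removes about 45 kDa and adds only 33.

Direct evidence for the reversal is narrow, so verify it before saving the template. Collect each peak and count barrels in cryo-EM class averages. Cross-check on a calibrated gel, where copies per disc equal twice the protein-to-scaffold molar ratio.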